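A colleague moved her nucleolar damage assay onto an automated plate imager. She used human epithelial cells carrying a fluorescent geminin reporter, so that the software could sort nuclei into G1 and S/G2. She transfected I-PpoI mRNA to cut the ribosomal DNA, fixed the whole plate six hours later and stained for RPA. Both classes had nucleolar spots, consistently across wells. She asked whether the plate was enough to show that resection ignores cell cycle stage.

It is not enough, because every well shares the same late endpoint. Nucleolar RPA is largely restricted to S/G2 for two hours after transfection, but G1 cells start acquiring it at around four. Imaging more nuclei cannot recover a difference that has already faded.

She should prepare separate plates for 0, 1, 2, 4 and 6 hours and base her answer on the 1 and 2 hour plates. A γH2AX channel must show comparable early damage in both reporter classes. The spot mask should cover each nucleolus and its rim, with the cutoff taken from wells given catalytically inactive I-PpoI. For each class and plate, the software should divide RPA-positive damaged nuclei by all damaged nuclei. Signal that falls with CtIP depletion and comes with RPA2 Ser4/Ser8 phosphorylation supports resection.

Curves that split and then meet would mean that prompt resection depends on stage, with G1 resection following prolonged exposure. Repeated cutting might cause that late response, although this is untested. If her line runs on a different schedule, she should compare at the first time with damage in both classes and S/G2 RPA above background.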